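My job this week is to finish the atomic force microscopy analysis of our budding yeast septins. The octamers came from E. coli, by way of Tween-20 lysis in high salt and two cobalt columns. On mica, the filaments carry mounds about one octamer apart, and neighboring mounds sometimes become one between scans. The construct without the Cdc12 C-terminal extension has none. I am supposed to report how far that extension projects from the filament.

Before measuring the projection, I have to know what the mounds are made of. The spacing tells me only that something occurs once per octamer. The truncation tells me only that it needs the extension. That extension contains an amphipathic helix, so lipid picked up in the bacteria would explain both observations, as well as the merging. Our purification does not exclude this, because hydrophobic binding tolerates salt and bound lipid can travel through columns.

I will start with the existing scans, looking for spreading to a bilayer thickness of about 4–5 nm. I will also compare tip-corrected volumes with 1.2 nm³ per kDa of extension.

The essential work is chemical. Each construct, along with a buffer blank, gets a chloroform and methanol extraction. I will request mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and Tween-20, since detergent could cluster too.

Septins bind guanine nucleotide, so I must measure phosphorus in the washed organic layer only. Standards will set my detection limit, and a known lipid spike will give fractional recovery. Working in moles, I get the phospholipid per octamer from:

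r = (sample phosphorus − blank phosphorus) / (recovery × octamer)

Cardiolipin counts twice in this estimate because it has two phosphorus atoms.

If there is lipid, I will wash the protein with CHAPS on the column before tag cleavage, dialyze, and recheck both r and octamer integrity. Then I will scan it with and without added lipid. Mounds that disappear and come back would be strong evidence of cargo. Any later binding comparison needs low, matched r, ideally below the site count, and a check of affinity before and after stripping.

For now I will write "putative co-purified lipid clusters," because imaging and deletions cannot establish composition. I will report an extension length only if sensitive assays are negative and the mounds prove to have a fixed, domain-sized volume.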